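A mouse geneticist would naturally assume that a region with nearly normal RNA staining and normal behaviour had escaped a receptor deletion. Yet many of its neurons can lack receptor currents. Stained cells probably conceal their neighbours, and may suffice for the tasks.

Likewise, a yeast transport mutant can import proteins into peroxisomes normally because the carrier Pex7 is in surplus. Reducing the carrier exposes the fault. Both readouts are satisfied by part of the normal machinery.

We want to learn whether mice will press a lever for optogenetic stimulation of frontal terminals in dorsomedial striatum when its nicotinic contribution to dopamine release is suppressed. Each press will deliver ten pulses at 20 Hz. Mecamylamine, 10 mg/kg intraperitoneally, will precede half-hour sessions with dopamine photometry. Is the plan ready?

Here too a partial loss is expected to show in an output that the remainder might sustain.

| Case | Impairment | Possible or known reserve | Looks normal |
|---|---|---|---|
| Knockout | Patchy deletion | Spared cells | Behaviour |
| Yeast | Faulty transport | Surplus carrier | Import |
| Plan | Systemic block | Strongly driven, unblocked receptors | Dopamine |

Continued pressing could be misread as showing that the dopamine is unnecessary, when it was never removed.

Although the explanation is untested, this injection can spare optogenetic dopamine while strongly reducing sensory responses. Weaker light is no assured fix. Infuse at the recording site through an optofluid cannula, using 2 µg/µL at 0.06 µL/min for ten minutes. Expect about a 60% reduction, and confirm it against saline before interpreting the pressing.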